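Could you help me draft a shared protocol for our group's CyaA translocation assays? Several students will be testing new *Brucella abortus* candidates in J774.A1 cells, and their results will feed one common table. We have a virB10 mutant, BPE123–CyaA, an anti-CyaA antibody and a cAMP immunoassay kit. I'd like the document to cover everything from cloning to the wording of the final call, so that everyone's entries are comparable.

Most people would begin by choosing one standard vector, usually with CyaA at the N-terminus to spare a presumed C-terminal secretion signal. That can put real substrates in your table as negatives. BtpA gives an efficient signal only with CyaA at its C-terminus, yet that placement lowers the signal from BtpB, which also has a TIR domain. How many other effectors behave this way is unknown. Make a pair of vectors your standard, and write the protocol as follows.

1. Clone every new candidate as CyaA–candidate and candidate–CyaA in the same backbone. The constitutive bcsp31 promoter is suitable. One fusion is enough only when it already gives a secretion-dependent signal for that very protein.
2. Introduce each construct into wild type and virB10, and confirm expression by anti-CyaA Western blot.
3. Include uninfected cells, CyaA alone and BPE123–CyaA in every run.
4. Start with 10^5 cells per well in 96-well plates and 250 bacteria per cell. At 4 hours, wash gently five times with PBS, lyse and measure cAMP.
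5. Set background from your negative controls. A cutoff of 1,500–2,000 fmol/ml is only a guide tied to a particular setup.
6. Evaluate the orientations separately. A signal above background that clearly falls in virB10 supports secretion-dependent delivery, whatever the other fusion does. A signal that persists in virB10 does not.
7. When both are negative and the controls work, inspect the blot and assay calmodulin-stimulated cyclase activity in bacterial lysate. Repair and retest any fusion that is scarce, clipped or inactive.

Give the table a column for each orientation and another for the final call. Require "inconclusive" when only one orientation has been tested and is negative, however good its expression, and also when two negative fusions could not be checked. Reserve "translocation not detected at 4 hours" for candidates with two intact, active, negative fusions.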